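Dear student,

A test pitched for strong responders can make weak ones seem not to respond at all.

Consider the filaments used to measure touch in rats. The forces that make a paw withdraw often draw no flinch from the chin of a feeding animal. The chin can feel, but showing this takes stiffer filaments.

Or consider hydrogen-consuming enzymes stained in a gel. With a few percent hydrogen, some forms produce bands while others stay invisible, probably because they need more gas to become active. Pure hydrogen uncovers them.

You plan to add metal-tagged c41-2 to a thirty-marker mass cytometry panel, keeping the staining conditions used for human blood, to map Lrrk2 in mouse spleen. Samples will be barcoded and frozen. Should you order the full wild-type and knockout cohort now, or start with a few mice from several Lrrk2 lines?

Your conditions are inherited as well, so a fainter target could fall short of them. Human blood is your paw, or your readily stained band, while cultured mouse macrophages offer about a fifth as much LRRK2 as human ones. You might map it as absent everywhere.

Start small. In fluorescence cytometry, wild types can overlap knockouts even with a good antibody, probably from low abundance. I only suspect this for metal tags. Where those experimenters add force or gas, you should add target: include BAC transgenics expressing normal mouse Lrrk2 from its own promoter (JAX 012466), beside nontransgenic littermates and knockouts. If neither separates from knockouts, repair the staining. If only transgenics do, build the cohort from them and knockouts, and report overexpression.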